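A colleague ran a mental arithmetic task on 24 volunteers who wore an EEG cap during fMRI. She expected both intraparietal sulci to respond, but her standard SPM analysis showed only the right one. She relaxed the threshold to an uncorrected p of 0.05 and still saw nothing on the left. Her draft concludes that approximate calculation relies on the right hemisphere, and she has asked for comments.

EEG equipment can dim a patch of a functional image so much that SPM treats the cortex there as lying outside the brain. The default mask requires over 80% of global mean intensity in every volume, and the group model requires that of every volunteer. Her looser p value therefore settles nothing, because an excluded voxel has no statistic.

She should display each first-level mask and the group mask on the anatomy, measure the included fraction of each sulcus, and search the mean images for shadows along the cable path.

Where discarded cortex still carries signal, she can multiply each volunteer's normalised, smoothed volumes by G / M, where M is their smoothed mean and G is the average of everyone's M. She should guard against tiny denominators, rerun both model levels and inspect the masks again. Remaining gaps call for a lower intensity cutoff with an explicit brain mask.

Since support for rescaling is thin, she should also regress activation on 1 − M / G to look for lingering bias. A hemispheric claim then needs a direct left-right test with matched coverage, after comparing temporal signal-to-noise.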